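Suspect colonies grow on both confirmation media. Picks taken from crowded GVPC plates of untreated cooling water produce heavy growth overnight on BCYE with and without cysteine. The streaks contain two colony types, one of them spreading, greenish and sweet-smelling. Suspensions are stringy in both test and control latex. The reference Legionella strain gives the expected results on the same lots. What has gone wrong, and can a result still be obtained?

Your picks are almost certainly overgrown with Pseudomonas aeruginosa. Spreading, greenish, sweet-smelling growth is typical, and its slime explains the stringy latex, which is uninterpretable. Legionella does not grow heavily overnight, so the second colony type is probably background flora too. Legionella could still be underneath, and a result is often recoverable.

The best route is to go back to the refrigerated sample or concentrate today. Heat one portion at 50°C for 30 minutes, and treat another with pH 2.2 acid buffer for 5 minutes. For water this dirty, give a third portion heat followed by acid. Plate 0.1 mL of each onto GVPC, neat and at 1:10 and 1:100, using well-dried plates to limit spreading. Incubate at 36°C for ten days, looking from day 3 so that you can pick suspects before they are overrun. Note on the report if the holding time was exceeded.

Meanwhile, examine the original plates under the stereo microscope with side lighting. Touch the top of any ground-glass colony with a fine needle and streak it for isolation on GVPC. Mark whatever appears overnight so that you can ignore it, and pick from colonies appearing at three to five days. Repeat the paired plates and latex only on pure growth. If a pure isolate still grows well without cysteine, it was simply a lookalike.

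PCR on the concentrate or a sweep of the original plate will tell you the same day whether Legionella DNA is present, although it cannot give a viable count.

Report from the readable treatment with the highest confirmed result, adjusting the detection limit for dilution. Treat any count from the crowded plates as a minimum, because Pseudomonas inhibits Legionella as well as hiding it. If everything is overgrown, report "unable to determine owing to overgrowth" rather than "not detected" and request a fresh sample. Let the client know now, since this much background may mean poor control of the system.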